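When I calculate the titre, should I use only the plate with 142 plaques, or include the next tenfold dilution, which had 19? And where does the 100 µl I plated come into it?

Use both, since 142 and 19 agree within normal counting variation. Add the counts and divide by the total volume of original stock plated, which gives the larger count its proper weight.

The 100 µl enters as 0.1 ml. If d is the dilution that gave 142 plaques, the titre in PFU/ml is 161 / (0.1 × 1.1 × d). The 1.1 accounts for the second plate receiving a tenth as much stock.

For example, if d was 10⁻⁶, you'd report 1.5 × 10⁹ PFU/ml. If your protocol accepts only 30 to 300 plaques, use 142 / (0.1 × d), which gives a very similar 1.4 × 10⁹.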